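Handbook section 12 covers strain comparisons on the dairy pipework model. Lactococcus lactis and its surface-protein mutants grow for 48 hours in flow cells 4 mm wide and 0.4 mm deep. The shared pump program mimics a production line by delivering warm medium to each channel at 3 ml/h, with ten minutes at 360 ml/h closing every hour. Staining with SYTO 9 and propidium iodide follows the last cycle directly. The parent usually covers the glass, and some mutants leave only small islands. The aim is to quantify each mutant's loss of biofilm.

The ten minutes at 360 ml/h put roughly 1 Pa of shear on the glass just before staining. Sparse islands are suspect when a channel has only seen gentle flow, because settled cells remain and make a poor adherer look better than it is. Such channels need a fast flush. On this rig, the ordinary program has already cleared loose cells equally from every channel, so follow the standard imaging procedure.

1. Stain and image promptly, with no extra wash. The islands have already withstood strong flow, so another rinse is unnecessary.
2. Collect stacks at preset positions away from the inlet and side walls. Choosing fields by eye favours the largest islands.
3. Keep acquisition settings and thresholding rules constant, so that differences in biovolume reflect the strains.
4. Record the fraction labelled by propidium iodide, because SYTO 9 alone also stains dead cells.
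5. Divide each mutant's mean biovolume by the parent's from the same run, and summarise across independent runs. Fields within a channel are not independent replicates.
6. Report the pump program, because the values describe biofilm formed under that regime.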